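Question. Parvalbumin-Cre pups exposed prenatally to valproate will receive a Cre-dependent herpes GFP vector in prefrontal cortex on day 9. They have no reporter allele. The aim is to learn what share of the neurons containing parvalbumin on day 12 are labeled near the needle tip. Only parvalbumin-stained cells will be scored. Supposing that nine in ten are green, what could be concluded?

Model answer. Cells are being scored through a marker that the treatment can suppress. This distorts any claim about the whole original population, because its most affected members drop out. Indeed, neurons that recently lost parvalbumin can retain Cre and be labeled by a fast vector. A study of valproate's effect would need to include them, and to establish access by Cre staining on day 9.

The stated aim, though, concerns only neurons containing parvalbumin on day 12. Cells that have lost it belong in neither the numerator nor the denominator, however many are green. The planned scoring is therefore correct. Divide double-positive cells by all parvalbumin-positive cells, and conclude that the vector labels about 90% of that population near the injection site.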